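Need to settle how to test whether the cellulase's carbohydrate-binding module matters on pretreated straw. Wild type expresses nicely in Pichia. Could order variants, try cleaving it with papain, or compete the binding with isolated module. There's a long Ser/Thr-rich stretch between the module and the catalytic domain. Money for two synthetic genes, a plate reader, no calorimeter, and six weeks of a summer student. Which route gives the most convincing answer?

I'd order variants and compare them with wild type. Spend one gene on a module deletion that keeps the linker, since the glycosylated linker can itself bind cellulose. Spend the other on full-length enzyme with two or three of the module's binding-face aromatics changed to alanine. If both lose binding and straw activity while retaining soluble-substrate activity, you have a convincing answer.

Order now, using the wild-type vector and tag, so that strains are ready when the student arrives. Allow two weeks for expression and purification, three for assays and one spare.

- Check activity on a soluble substrate, such as CMC for an endoglucanase or pNP-lactoside for a GH7, and dose by moles rather than mass.
- Measure binding to straw and Avicel by pelleting after an hour at 4 °C and assaying the activity left in the supernatant.
- Run triplicate digests at pH 5 and 45 to 50 °C, if the enzyme tolerates it, with three doses and excess beta-glucosidase. Measure glucose at 2, 24 and 72 hours against straw-only blanks.
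- Compare about 1% and 10% solids, because the module's advantage often shrinks at high loading.

Papain is the fallback if the deletion won't express, though glycosylation can hinder cleavage and leftover intact enzyme muddies the result. Competition is weakest, as free module can also block sites the catalytic domain needs.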